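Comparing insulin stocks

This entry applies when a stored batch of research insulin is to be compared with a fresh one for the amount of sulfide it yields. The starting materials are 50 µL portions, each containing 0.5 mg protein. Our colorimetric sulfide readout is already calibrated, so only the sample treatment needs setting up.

1. Keep ascorbate out. Base liberates sulfide by itself, and this supposed helper can severely cut the yield in NaOH at 80 °C.
2. Pipette in 100 µL of 0.4 M trisodium phosphate, because it is more consistent than NaOH.
3. Follow with 50 µL of 0.5 M SDS to prevent protein from pelleting.
4. Supply 15 µL of 10% zinc acetate before heating, or most sulfide goes uncaptured.
5. Shake, capped, at 95 °C for 45 minutes, since brief heating risks incomplete release. Assay the washed pellet as alkali-labile sulfur, which includes disulfide-derived sulfide.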